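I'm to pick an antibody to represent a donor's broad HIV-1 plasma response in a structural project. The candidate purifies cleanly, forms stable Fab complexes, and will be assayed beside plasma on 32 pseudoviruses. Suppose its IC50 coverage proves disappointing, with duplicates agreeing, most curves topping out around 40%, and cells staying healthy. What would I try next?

Before replacing it, I should notice that one fixed hurdle would have done all the rejecting. Hurdles set for typical performers exclude real but unusual ones, so the tally comes out low. I remember that kit-extracted root DNA can have dreadful purity ratios yet amplify well, and only trying the rejects reveals it.

My rejects would be viruses inhibited by less than half. They have no IC50 at any dose, so I could abandon the right antibody for seeming narrow.

Low plateaus are compatible with its having the plasma's specificity. I'll refit with the maximum free and call sensitivity and potency at absolute IC20 for every virus. Since 20% is only a working value, I'll require an irrelevant antibody to stay below it and weak neutralizers to remain narrow, without adjusting it to improve the match. I'll keep the candidate if it picks out the plasma-sensitive viruses and its IC20 falls strongly as plasma ID50 rises.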